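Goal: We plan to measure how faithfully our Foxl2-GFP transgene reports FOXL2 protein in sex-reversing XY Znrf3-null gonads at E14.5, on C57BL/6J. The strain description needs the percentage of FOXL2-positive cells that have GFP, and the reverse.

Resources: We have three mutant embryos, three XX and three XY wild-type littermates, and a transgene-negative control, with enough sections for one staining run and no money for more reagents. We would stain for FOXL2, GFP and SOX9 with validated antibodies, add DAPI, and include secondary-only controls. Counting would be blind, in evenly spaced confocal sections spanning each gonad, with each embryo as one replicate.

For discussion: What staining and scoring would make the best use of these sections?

The two percentages have different denominators, so we need to find FOXL2-positive cells without looking at GFP, and GFP-positive cells without looking at FOXL2. Otherwise, a bright signal in one channel could persuade us to accept a doubtful one in the other. FOXL2 is nuclear, while GFP may fill the cell, but confocal sections with DAPI should let us assign both to individual nuclei, even among tightly packed supporting cells.

Sex reversal could be uneven, with ovarian and testicular regions in the same gonad. That would undermine counts from a few chosen fields, but our evenly spaced sections cover the whole organ. Blood cell autofluorescence and nonspecific staining could also create false positives, and the transgene-negative and secondary-only controls address those. The XX littermates show us what real FOXL2 staining looks like, while the XY littermates show whether the reporter is active in a normal testis.

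GFP might persist after a cell has lost FOXL2, or lag behind it as expression begins. We should expect some mismatch, particularly where cell fate is unsettled, but that mismatch belongs in a description of reporter fidelity. SOX9 will tell us whether cells with GFP alone have Sertoli character, although one stage cannot establish their history. Three mutants will give us only a rough idea of variation between embryos, which is adequate for a descriptive figure.

We can be fairly confident that the plan will deliver what the strain description needs, so we should go ahead with FOXL2, GFP, SOX9 and DAPI together in the single run. We will set thresholds from the controls, select nuclei in DAPI, and score each marker independently and blind. For each embryo, we will pool the sections and divide the number of cells positive for both FOXL2 and GFP by the FOXL2 total, then by the GFP total, reporting the three mutants individually alongside their mean.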